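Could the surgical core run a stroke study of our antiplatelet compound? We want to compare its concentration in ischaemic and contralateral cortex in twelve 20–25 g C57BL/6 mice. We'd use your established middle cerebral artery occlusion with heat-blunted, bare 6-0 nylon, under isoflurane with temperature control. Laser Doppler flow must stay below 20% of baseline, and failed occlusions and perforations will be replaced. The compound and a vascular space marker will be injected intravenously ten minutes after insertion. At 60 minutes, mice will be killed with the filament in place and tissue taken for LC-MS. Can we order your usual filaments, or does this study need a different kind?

What does the filament do apart from blocking the artery? Bare nylon can scrape endothelium and collect platelets. Clot might therefore help seal an imperfect fit, and an antiplatelet compound could loosen that seal. This would alter the compound's own delivery to the cortex.

Is that likely to spoil this study? I think not. The blunted tip blocks flow mechanically, and 6-0 nylon is a usual choice for mice of this weight. The flow drop is established ten minutes before dosing. Doppler flow must then stay below 20%, so substantial reopening would be seen and the animal replaced. The filament is never withdrawn, so clot left behind during reperfusion is irrelevant.

What about bleeding? A bare tip can perforate the vessel, and platelet inhibition could enlarge the bleed. Escaped blood would contaminate the tissue measurement. But perforation mostly happens at insertion, before the drug is given, and those mice are already excluded.

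Could the nylon soak up compound or shed something into the assay? Its surface is tiny compared with the circulation, and it is not part of the cortical sample. I expect neither effect to matter. A silicone coating offers no advantage here, since silicone readily absorbs lipophilic molecules.

Could blood left in the vessels mislead us? Its volume may differ between hemispheres, especially as isoflurane dilates cerebral vessels. The vascular marker addresses that. Some compound will also reach ischaemic cortex through collateral flow. That happens with coated filaments too, and it is part of the exposure being measured.

Would coated filaments gain anything, then? They might reduce the number of failed surgeries. But the core is practised with bare nylon, and each mouse supplies its own comparison. I am fairly confident that the usual filaments will serve. Order them and run the study as planned.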